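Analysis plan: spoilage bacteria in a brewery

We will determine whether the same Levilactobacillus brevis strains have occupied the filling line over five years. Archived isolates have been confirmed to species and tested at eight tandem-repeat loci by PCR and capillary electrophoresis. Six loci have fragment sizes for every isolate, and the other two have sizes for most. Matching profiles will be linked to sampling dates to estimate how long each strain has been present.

All isolates will first be grouped on the six universally scored loci. A lost locus or altered primer site can prevent amplification throughout a clone, so requiring eight sizes could exclude the line's oldest resident. Each blank will be retested once from fresh DNA beside a positive control. If it recurs while the control and the extract's other loci amplify, "non-typeable at this locus" will become part of the profile, distinct from "not tested". These profiles will enter all duration estimates, flagged as less well resolved until representatives have been sequenced.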